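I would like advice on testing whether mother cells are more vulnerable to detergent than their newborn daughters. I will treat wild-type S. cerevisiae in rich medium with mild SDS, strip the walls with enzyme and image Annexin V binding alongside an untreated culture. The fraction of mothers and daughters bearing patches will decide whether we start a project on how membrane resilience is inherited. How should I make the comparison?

Mothers carry bud scars, and in digested yeast these sites bind Annexin V even without stress. Counting every patch could therefore make mothers look more vulnerable merely because they have divided.

After Annexin V, stain with Calcofluor white. Ignore patches on chitin rings, which are the scars. Keep all others, including those on chitin spots, because SDS damage appears there. Confirm that untreated patches fall mostly on rings.

For mothers and daughters separately, compare the percentage with signal outside rings in treated and untreated cultures. Base the project decision on those two increases.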